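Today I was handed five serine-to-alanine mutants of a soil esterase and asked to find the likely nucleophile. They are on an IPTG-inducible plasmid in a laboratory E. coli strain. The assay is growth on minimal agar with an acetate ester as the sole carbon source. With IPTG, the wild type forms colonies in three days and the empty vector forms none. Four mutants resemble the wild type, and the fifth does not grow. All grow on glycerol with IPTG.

The usual approach is to induce everything and pick the mutant that fails, and its weakness is that plenty of a crippled enzyme can sometimes do enough work to support growth. That happens when cells need only traces of the product, as with biotin. In such an assay, even a nucleophile mutant may grow, and I would score at the lowest expression that supports the wild type.

Here, though, the ester is the only carbon source. The carbon for new cells and the fuel for making them must come through this enzyme. That is an enormous flux, and a sliver of residual activity will not produce colonies at the wild-type pace. Induction is reasonable and may well be necessary.

I will read the induced plates as they stand. The fifth serine is my candidate, and the other four are unlikely to be the nucleophile. Growth on glycerol with IPTG shows that expressing the fifth protein is not simply killing the cells. It could still be misfolded, so next I will purify it and compare its folding and activity with the wild type's.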